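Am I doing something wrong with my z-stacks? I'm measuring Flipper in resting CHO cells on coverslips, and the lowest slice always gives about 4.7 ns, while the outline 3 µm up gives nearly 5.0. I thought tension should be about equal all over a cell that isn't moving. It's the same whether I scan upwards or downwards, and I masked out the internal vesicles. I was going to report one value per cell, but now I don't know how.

Probably not. Membrane adhered to glass normally reads lower than free membrane by about the amount you see, even in a resting cell, and getting it in both scan directions argues against bleaching or drift. The difference is real and doesn't need actin activity. Its cause isn't settled, but adhesion may alter lipid packing, which is what Flipper reports, so equal tension needn't give equal lifetimes.

I'd report the outline as your one value per cell and keep the basal value as a separate measurement. Avoid averaging the whole stack, because any change in spreading would alter the mixture and could look like a change in tension.

1. Choose a fixed plane, such as 3 µm above the glass, provided all your cells give a clear outline there. If a treatment changes cell height substantially, use half the height throughout instead.
2. Apply a membrane mask of constant width, excluding vesicles and keeping free edges separate from cell contacts.
3. Pool those pixels into one decay, ideally with around 100,000 photons, and use the same fit for every cell.
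4. Describe the result as, for example, "Flipper lifetime at the lateral plasma membrane, 3 µm above the coverslip", and compare conditions only within that region.

Before interpreting the basal value, check once for signal from the coverslip. Measure a cell-free patch at the same focus and settings. If it contributes more than a few percent of the basal counts, or the basal decay has a sharp early spike, background or reflection may be widening the gap. Rinsing helps with loose probe, and better laser blocking helps with reflection. If the patch is dark, carry on as you are.

The basal membrane is the better choice if your question concerns adhesion, or if the cells become too flat to give an outline. Leave the outer 2 µm out of that mask, because the slice there also catches free membrane curving upwards, giving a rim of higher lifetime even at still edges. Don't present that rim, or the gap between the two regions, as a tension gradient.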